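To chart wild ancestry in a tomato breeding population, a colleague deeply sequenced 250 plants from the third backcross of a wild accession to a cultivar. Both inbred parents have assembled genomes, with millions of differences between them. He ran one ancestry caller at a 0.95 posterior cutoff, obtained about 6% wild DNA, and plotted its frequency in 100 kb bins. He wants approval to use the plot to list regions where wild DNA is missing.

The plot is fit for that purpose. Rare ancestry gives caller-dependent fine-scale maps when thousands of generations have cut it into barely detectable pieces, especially where recombination is high. These plants have been through only three backcrosses, so their wild segments generally run for megabases and carry thousands of known markers. Another caller or cutoff would find essentially the same segments, making a scale-by-scale comparison unnecessary. He should confirm that the empty bins have normal read coverage, merge adjacent ones, and hand the list to the breeders.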